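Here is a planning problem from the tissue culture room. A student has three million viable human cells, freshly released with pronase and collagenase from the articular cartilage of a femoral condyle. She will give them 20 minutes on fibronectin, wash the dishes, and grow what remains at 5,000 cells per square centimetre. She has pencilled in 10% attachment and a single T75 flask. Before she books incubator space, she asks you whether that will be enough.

A hurried answer of five or six flasks would have her preparing about five times the area she is likely to need. That answer borrows from the nasal septum, where about half of freshly digested cells can stick within 20 minutes. With septal tissue, an articular estimate leaves you badly short, and the large attached fraction has shown no matrix advantage over the unsorted digest.

But look at where her cells came from. They are from a knee, so the articular figure is being applied to the tissue it describes. She can carry on with her ordinary calculation. Three million multiplied by 0.10 gives 300,000 attached cells. Divide by 5,000 per square centimetre and you get 60 square centimetres, which one T75 covers.

Laboratories do get mixed results, since digestion, coating and washing all affect attachment. She should therefore make the routine check on her first preparation: count what comes off in the medium and washes, subtract that from the input, and confirm under the microscope. Tell her to book space for one flask.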